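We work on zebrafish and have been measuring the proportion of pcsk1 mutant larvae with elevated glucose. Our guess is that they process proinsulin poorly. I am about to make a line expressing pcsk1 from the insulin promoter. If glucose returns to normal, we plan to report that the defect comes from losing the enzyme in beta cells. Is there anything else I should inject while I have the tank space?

Yes, build a beta-cell-specific knockout, because your claim concerns normal requirement and rescue alone cannot establish that. In C. elegans, convertase transgenes sometimes work from tissues with no detectable substrate, perhaps because the enzyme is secreted. Reports are mixed, with other phenotypes rescued only from certain neurons, so you must check whether this applies in fish. Express pcsk1 in beta cells, another native site such as gut endocrine cells, and a tissue you have confirmed lacks it. Measure expression and compare each line with non-transgenic mutant siblings. Make your claim if beta-cell removal reproduces the glucose defect.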